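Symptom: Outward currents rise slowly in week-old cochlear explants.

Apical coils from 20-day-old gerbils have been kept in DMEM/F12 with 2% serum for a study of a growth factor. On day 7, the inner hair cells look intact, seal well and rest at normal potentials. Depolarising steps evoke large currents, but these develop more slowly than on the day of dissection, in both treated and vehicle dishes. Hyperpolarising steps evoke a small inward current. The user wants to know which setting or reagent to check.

Likely cause: The cells have regressed in the medium's roughly 1.1 mM calcium, which closes most resting transducer channels. Although they stay recordable for at least eight days, expect fast BK current to be gone by about day 5. A slow delayed rectifier remains, and immature I_K1 grows to around 100 pA by day 8. Changing electrodes or serum lots will not address this, and resting potential can stay normal throughout.

Check: With series resistance compensated, step from −84 mV to near −25 mV. Little current at 0.7–1 ms but plenty at 160 ms indicates BK loss. Then hyperpolarise from −64 mV and look for an activating, inwardly rectifying current. Keep very negative voltages out of the leak fit.

Remedy: Start new explants with free calcium buffered to about 40 µM, using roughly 2.2 mM HEDTA and confirming the level in your medium. The larger resting transducer current helps retain BK. Using 40 mM potassium is less effective. Judge the growth factor against both fresh tissue and same-day vehicle cultures. The timings are based on few cells, so track your own controls.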